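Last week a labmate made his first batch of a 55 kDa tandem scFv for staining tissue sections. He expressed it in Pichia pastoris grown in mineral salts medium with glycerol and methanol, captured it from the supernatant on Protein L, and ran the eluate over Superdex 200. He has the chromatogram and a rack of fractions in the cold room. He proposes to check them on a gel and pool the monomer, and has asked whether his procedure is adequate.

Protein L followed by size exclusion is the standard route, and its weakness appears when the starting material contains bovine plasma or serum. Bovine IgG can then survive capture, albumin can ride along with the product, and kappa chains of about 50 kDa can hide beneath the monomer peak. Such preparations may need a Protein G pass, in which IgG binds and the Fc-free fragment flows through, along with separate checks for each contaminant.

His yeast grew on mineral salts, glycerol and methanol. Nothing in that medium supplies bovine protein, so his procedure is appropriate. Protein G would add handling losses with no IgG to remove, and bovine IgG or albumin assays would tell him nothing useful.

He can finish this batch and prepare later ones in the ordinary way.

1. Clarify the supernatant and bring it to about neutral pH, then filter out any precipitated salts so that they do not clog the column.
2. Load onto Protein L and wash until the absorbance returns to baseline, which clears unbound yeast proteins and medium components.
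3. Elute with acid and neutralize promptly, because long exposure to low pH encourages aggregation. Exchange into PBS at pH 7.2.
4. Resolve aggregates, dimer and monomer on Superdex 200. This is the point he has reached.
5. Examine the fractions on reducing and nonreducing gels, looking for intact product near 55 kDa and for any clipped forms. A blot will settle the identity of a doubtful band.
6. Combine the cleanest monomer fractions, leaving the dimer shoulder behind, and measure the concentration.
7. Confirm staining on a known positive section alongside the usual negative control.

The review recommends no additional purification. If the gels show clean, intact product, he should pool as he proposed.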